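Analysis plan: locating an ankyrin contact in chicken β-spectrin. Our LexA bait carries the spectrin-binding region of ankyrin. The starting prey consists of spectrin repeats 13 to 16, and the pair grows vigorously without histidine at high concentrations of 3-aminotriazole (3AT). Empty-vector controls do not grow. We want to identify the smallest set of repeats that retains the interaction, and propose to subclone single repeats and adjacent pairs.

Two-hybrid growth requires an accessible binding site. An intact domain can suppress access, as the first helix of the second calponin-homology domain appears to do in N-terminal β-spectrin preys, which is a reason to start one such prey after that helix. Our prey contains neither calponin-homology domain and already binds strongly, so no internal cut is called for. We will subclone at repeat boundaries as proposed, confirm expression and rank the fragments on one 3AT series. We will report the shortest fragment that retains strong growth.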